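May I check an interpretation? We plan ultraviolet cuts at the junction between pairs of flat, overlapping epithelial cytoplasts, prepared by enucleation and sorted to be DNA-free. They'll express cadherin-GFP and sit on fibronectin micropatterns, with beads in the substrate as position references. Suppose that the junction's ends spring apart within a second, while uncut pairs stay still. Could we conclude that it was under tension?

Most reviewers would ask about stage drift, which your beads let you remove. The subtler issue is firing into a thin specimen with only the target labelled, because an unseen casualty can confound the movement. In the fly amnioserosa, nuclei often lie under junctions, and hitting them is associated, for reasons unknown, with outward motion resembling tension.

Your geometry is similar, but that problem needs a nucleus to hit, and your cytoplasts have none.

So yes, prompt separation would support tension in the usual way. Aim with cadherin-GFP, track both cut ends relative to the beads, and report their initial recoil speed across independent preparations, alongside the uncut pairs.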